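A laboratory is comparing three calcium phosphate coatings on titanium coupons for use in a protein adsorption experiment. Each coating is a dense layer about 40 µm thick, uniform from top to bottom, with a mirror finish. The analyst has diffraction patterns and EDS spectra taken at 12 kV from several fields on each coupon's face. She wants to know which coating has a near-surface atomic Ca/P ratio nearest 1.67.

The existing spectra are suitable. Face-on EDS can overstate Ca/P on rough or thin, layered coatings, which call for polished cross-sections. These coatings, however, are smooth, uniform, and far thicker than the roughly 1–1.5 µm sampled by the beam. Cutting would expose the same material in the same flat geometry.

Divide calcium atomic percent by phosphorus atomic percent for each field, report each coating's mean and spread, and rank by distance from 1.67. Confirm the phase with the diffraction patterns as usual, since a ratio alone cannot identify hydroxyapatite.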